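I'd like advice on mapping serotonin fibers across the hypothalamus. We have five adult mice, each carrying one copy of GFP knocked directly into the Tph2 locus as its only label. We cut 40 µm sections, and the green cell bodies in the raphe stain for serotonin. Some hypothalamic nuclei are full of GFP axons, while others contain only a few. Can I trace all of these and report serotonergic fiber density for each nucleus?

Yes, you can. Counting every GFP fiber becomes misleading when the label comes from an injected Cre-dependent virus. Such a virus enters the many non-serotonergic neurons of the raphe too, and can express there without Cre, so axons in each target need their own confirmation. Your GFP is made from the locus of the enzyme that brain neurons use to synthesize serotonin. There is no vector to leak, and your cell body staining supports the expected pattern. Ordinary GFP mapping is appropriate.

1. Take a regularly spaced series through the hypothalamus of each mouse, starting at a random section, so that you don't select for striking fields.
2. Stain all the series together for GFP. Nickel-enhanced DAB will bring out faint fibers. Include a wild-type section to show background, and check that staining reaches the middle of the tissue.
3. Outline the nuclei using an atlas and adjacent Nissl sections. Drawing borders from the fibers themselves would bias the densities.
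4. Sample fields systematically within each outline, keeping the objective, illumination and sampled depth constant.
5. Trace all GFP axons in those fields. If you automate this, compare the output with hand tracing in both dense and sparse areas.
6. Note fiber shape as you go. Twisting, varicose axons suggest a terminal field, while straight, smooth ones suggest passage. This matters especially in the lateral hypothalamus, which the medial forebrain bundle runs through.
7. Divide traced length by sampled volume to obtain one density per nucleus per mouse. Summarize across the five animals, treating the mouse as the replicate.

Include the sparsely labeled nuclei on the same terms as the dense ones, and state the genotype in your report. Because this reporter labels serotonin neurons throughout the raphe, describe the result as overall serotonergic innervation without assigning it to a particular raphe nucleus.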